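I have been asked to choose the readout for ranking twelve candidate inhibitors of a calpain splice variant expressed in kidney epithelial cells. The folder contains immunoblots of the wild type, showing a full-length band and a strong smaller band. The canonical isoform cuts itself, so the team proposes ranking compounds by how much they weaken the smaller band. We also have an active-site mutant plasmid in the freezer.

A smaller band appears whenever something cuts the protein, whether that is the calpain itself, another cellular protease or an enzyme released during lysis. The canonical isoform cannot tell me which applies to this variant in kidney cells. If other enzymes make this band, an excellent inhibitor could rank last.

I find no mutant comparison in the folder, so that comes first. The mutant loses its own activity but keeps its cleavage sites. I will run it beside wild type and empty vector at matched times, harvesting attached and floating cells separately and lysing duplicates straight into denaturing buffer.

For each lane, I will divide fragment signal by fragment plus full-length signal. If the fragment vanishes in the mutant, it depends on the construct's activity and is a reasonable readout. A partial drop suggests a background that even complete, selective inhibition would leave. An unchanged fraction points to other proteases, and I will then rank compounds by substrate cleavage. I need that assay anyway to confirm that the mutant is inactive.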